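Heat-killed bacteria are meant to feed nematodes through a lifespan experiment without metabolising the test compounds. Yet larvae that mature on the standard ration can arrest when it is merely halved. Heating probably destroys nutrients, leaving little margin in food that looks ample.

Plain agar is meant to give fly larvae a neutral arena for rejecting yeast contaminated with Erwinia. They stay put on it, although they leave on nutrient agar, probably because the bacteria need fresh nutrients to make repellents. In both methods, a simplification seems to remove something that an organism needs.

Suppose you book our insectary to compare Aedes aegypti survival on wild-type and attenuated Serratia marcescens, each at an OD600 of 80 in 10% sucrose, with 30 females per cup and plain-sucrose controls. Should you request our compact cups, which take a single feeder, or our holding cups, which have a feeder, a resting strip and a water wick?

The compact cup simplifies life down to one liquid, and any need that liquid fails to meet will register as an effect of its contents. Here sugar is the seemingly ample ration, and clean water is the omission. Unlike plain agar, this omission exaggerates an effect, making a mild strain look harmful. Sucrose controls cannot expose it, since their drink is clean.

Request the holding cups. Without water, survival reflects restriction as well as infection, and unequally: on limited evidence, water adds roughly three days with the wild type and twelve with an attenuated mutant, for reasons still untested. Keep the wick apart from the feeder, and refill it daily with sterile water. If space allows, add matched cups without water for both strains and controls, and confirm infection in both conditions by plating guts at 24 to 48 hours.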